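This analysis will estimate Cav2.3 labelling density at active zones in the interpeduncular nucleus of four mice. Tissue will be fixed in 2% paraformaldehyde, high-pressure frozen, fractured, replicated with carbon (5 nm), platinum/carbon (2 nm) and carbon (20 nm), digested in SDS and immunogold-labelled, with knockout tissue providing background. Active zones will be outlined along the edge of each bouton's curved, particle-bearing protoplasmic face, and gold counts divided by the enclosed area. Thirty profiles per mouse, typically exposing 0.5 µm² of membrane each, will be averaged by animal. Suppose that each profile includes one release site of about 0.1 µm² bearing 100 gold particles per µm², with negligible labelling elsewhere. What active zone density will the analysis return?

The result depends on what the outline encloses. The curved, particle-bearing protoplasmic face is the whole piece of bouton membrane exposed by the fracture. Its edge marks where the fracture plane left that membrane, which is not the boundary of a release site. Intramembrane particles also occur outside active zones, so their presence alone does not define one.

A modest error in tracing a real active zone might shift the density by tens of percent, but the mismatch here is much larger. Each release site contributes 0.1 µm² × 100 particles per µm², or 10 gold particles. The remaining 0.4 µm² contributes essentially none, yet it is included in the denominator. The calculation therefore gives 10 particles divided by 0.5 µm², or 20 particles per µm².

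Knockout subtraction cannot repair this, because it corrects nonspecific gold counts and leaves the area unchanged. Averaging thirty profiles in each of four mice will simply give a more precise estimate of the diluted value. Curvature can make projected areas somewhat smaller than true areas, but for reasonably face-on profiles this is minor beside a fivefold excess of membrane. The result will also vary with how much membrane each fracture exposes, so differences in bouton size could masquerade as differences in channel density.

The analysis will return about 20 gold particles per µm², one fifth of the true active zone labelling density of 100. That figure describes the exposed bouton membrane as a whole. To measure active zones, the replicas should be co-labelled for proteins such as RIM and ELKS using a different gold size, with outlines drawn around the marked patch and its local particle cluster, independently of the Cav2.3 gold. Only Cav2.3 particles associated with that outline should then be divided by its area.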